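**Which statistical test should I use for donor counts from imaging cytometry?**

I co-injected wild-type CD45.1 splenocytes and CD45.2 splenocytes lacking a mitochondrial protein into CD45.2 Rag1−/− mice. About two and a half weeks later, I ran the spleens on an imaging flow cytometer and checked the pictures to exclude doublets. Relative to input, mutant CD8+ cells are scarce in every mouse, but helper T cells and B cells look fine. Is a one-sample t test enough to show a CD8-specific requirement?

**Best answer:** No, because that test assumes normal cells would hold their starting ratio. In your hosts, ordinary CD45.2 CD8+ cells can finish at a half to a tenth of the CD45.1 level, even when helper T and B cells break even. The cells really are fewer, so clean images cannot fix this. Seeing it in every mouse does not help either, since a strain effect repeats too.

For now, describe the skew as confounded with congenic background. Then rerun with two arms, one using mutant donors and one using their wild-type CD45.2 littermates. Use a single CD45.1 suspension for both, and match recipients, sex, cell number and collection day.

Divide each mouse's final CD8+ CD45.2/CD45.1 ratio by the injected CD8+ ratio and take log2. Fit those values against genotype with experiment as a block. The mutant-minus-control difference and its confidence interval answer your question. A marker swap would strengthen any positive finding.

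This bias has been examined only narrowly, so don't assume that CD45.1 hosts would remove it. Check any new setup with the same wild-type arm.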